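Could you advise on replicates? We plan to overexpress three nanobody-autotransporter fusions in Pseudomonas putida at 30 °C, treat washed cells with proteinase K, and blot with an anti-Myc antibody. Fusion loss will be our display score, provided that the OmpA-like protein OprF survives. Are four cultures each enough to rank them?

Before counting cultures, consider that one sturdy component is vouching for everything a harsh step should spare. Such steps often overreach, and vulnerable components go first. Similarly, the enzyme complex formate hydrogenlyase stays highly active when purified without oxygen while shedding a loosely held subunit, possibly because of hydrogen in the chamber.

Your reassuring signal is OprF. If a fusion weakens the envelope, digestion of internal protein will count as display, and replication will only make a false ranking more precise. In P. putida this is a suspicion, so test it.

In E. coli carrying difficult fusions, OmpA can stay about 90% intact while soluble periplasmic SurA drops by nearly half. Losing half the fusion can therefore mean little or no display. Blot a protease-sensitive soluble periplasmic protein in mock-treated and digested portions of every culture, and use the scatter from a pilot to set your replicate number. Rank only fusions whose loss clearly exceeds that marker's, and confirm them by staining unpermeabilised cells.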